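## Freezing labeled EF-Tu can add a high-FRET population

When preparing protein for single-molecule FRET, it is usual to flash-freeze labeled aliquots in glycerol and expect one thaw to leave the histogram unchanged. With dye-labeled EF-Tu, freezing and thawing can unpredictably create a population at a FRET efficiency of roughly 0.9 to 1, even after flash-freezing in 25% (w/v) glycerol. The evidence for this is anecdotal. The cause isn't established, including whether storage time or glycerol addition contributes.

High FRET means that the dyes are close together, so you could mistake this population for the compact, closed state. Real closing depends on the nucleotide. Nonphosphorylated EF-Tu is predominantly open with GDP. With the GTP analog GDPNP, it interconverts faster and tips toward the closed state. GDP is therefore the useful condition for spotting unexpected high FRET.

The freezing problem applies to E. coli EF-Tu labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647. Whether it extends to other proteins, dyes or labeling sites isn't established. Freezing remains reasonable wherever your thawed samples consistently match fresh ones.

## Start with a fresh GDP reference

By default, measure freshly labeled, never-frozen protein, which helps whether freezing, storage or glycerol is responsible. You can tell that this is working if GDP histograms are reproducibly dominated by the open state, with no distinct population above about 0.9.

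Also allow time for incubation with the nucleotide. Measuring immediately after adding GDP gives a higher closed-to-open ratio, although this evidence is also anecdotal. As a cheap default, incubate 0.5 to 1 μM protein with 10 mM nucleotide for two hours at 37°C, then dilute to 50 to 100 pM protein in 1 mM nucleotide. The incubation is sufficient if extending it no longer changes the ratio. This step addresses a separate problem, so you still need to check thawed samples.

## Decide whether frozen aliquots are usable

If labeling before every session is costly, test your storage before committing to that schedule. Measure one batch fresh with GDP. Then compare the fraction above about 0.9 in several thawed aliquots and in unfrozen portions of the same age, with and without glycerol.

If the fraction rises only after thawing, avoid freezing. If it also rises in unfrozen portions, shorten storage, or change the buffer if only the portions containing glycerol are affected. If thawed aliquots repeatedly match fresh protein, keep them as backups.

Check each aliquot you thaw against your never-frozen GDP reference. Use it if the histograms match, and label fresh protein if the high-FRET fraction has risen.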